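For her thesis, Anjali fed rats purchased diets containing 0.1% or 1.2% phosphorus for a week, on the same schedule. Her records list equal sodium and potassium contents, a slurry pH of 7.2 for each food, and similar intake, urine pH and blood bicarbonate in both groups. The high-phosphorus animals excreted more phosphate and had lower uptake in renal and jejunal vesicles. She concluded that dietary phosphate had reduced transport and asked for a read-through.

Her interpretation is sound. Trouble arises when phosphate is raised with a dihydrogen salt alone, which acidifies the food in a way that a sodium control misses. Whether this explains reported increases in gut uptake is unsettled, with mixed results across labs, so the diet's pH is worth checking. Here both foods read 7.2, and the animals' acid-base measurements agree.

Anjali needs no reformulation or extra group. She should compare uptake between the diets as planned, state their composition, and report that high phosphate lowered vesicle transport under her conditions.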